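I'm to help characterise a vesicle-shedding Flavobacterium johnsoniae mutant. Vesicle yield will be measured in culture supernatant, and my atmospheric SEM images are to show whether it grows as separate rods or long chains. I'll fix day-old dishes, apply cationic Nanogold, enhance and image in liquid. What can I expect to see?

This specimen mixes big structures with minute ones under a single label. Enough contrast for the former can leave the latter lost in background, and so apparently absent. Gold does that to vesicles, probably by putting too little metal on them. To count them I'd need to add osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead.

My pictures may well understate the shedding, then. But that matters only if someone reads yield from them, and yield comes from the supernatant. Unseen vesicles can't turn a chain into separate rods. I expect clear cell outlines, which will answer the question either way, so I'll keep to 20 minutes of 6 µM Nanogold and the usual ten-minute enhancement.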